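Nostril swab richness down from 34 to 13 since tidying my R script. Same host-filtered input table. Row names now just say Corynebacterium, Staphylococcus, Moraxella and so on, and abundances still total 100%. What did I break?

You have almost certainly collapsed species into genera. Those row names are genus names, and summing 34 species into 13 genera keeps the total at 100%.

There are three likely places to look:

- The aggregation rank may have changed. Search for tax_glom, aggregate_taxa or group_by, and switch Genus back to Species.
- A name-cleaning step may be dropping the second word. Look for separate, word or sub splitting at a space or underscore, which turns Staphylococcus aureus and Staphylococcus epidermidis into one label before summing. Keep the full name as the identifier and put genus in its own column.
- If the input holds several ranks, as MetaPhlAn tables do, you may be selecting the genus rows. Keep those containing `s__` and exclude those containing `t__`.

The quickest way to find it is to restart R and run the script stepwise, printing the row count and first few names after each step. The line where the species names vanish is your culprit. If you have the old script in Git or your R history, a diff may be faster still.

Once it is fixed, check that richness returns to 34 and regenerate everything downstream, since Shannon diversity and ordinations will have changed too. A stopifnot check on that known richness will catch this during any future tidying.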